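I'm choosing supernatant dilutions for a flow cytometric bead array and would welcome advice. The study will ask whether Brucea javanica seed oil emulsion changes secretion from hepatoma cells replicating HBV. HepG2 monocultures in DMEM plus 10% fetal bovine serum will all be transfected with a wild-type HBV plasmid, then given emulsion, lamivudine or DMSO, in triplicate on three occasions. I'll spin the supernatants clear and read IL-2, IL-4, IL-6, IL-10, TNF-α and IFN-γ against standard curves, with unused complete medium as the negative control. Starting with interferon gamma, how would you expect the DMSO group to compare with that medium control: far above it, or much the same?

Interferon gamma comes mainly from T cells and NK cells, and your cultures contain neither. HepG2 cells are hepatocyte-derived and can respond to it, but they are not a meaningful source, with or without replicating HBV.

Might the transfection itself raise the baseline? Plasmid DNA can stress cells and engage innate sensors, but any such response in HepG2 would involve type I or III interferons and inflammatory chemokines. It would not switch on the essentially silent interferon gamma gene, and the beads distinguish these proteins. DMSO at ordinary vehicle concentrations won't induce it either. Any background from the serum is shared with your unused medium.

Run the supernatants undiluted for this analyte, and report values under the detection limit as such. There will be no baseline secretion for the emulsion or lamivudine to lower. Expect the DMSO group to be much the same as the medium control, with both at or below the bottom of the standard curve.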